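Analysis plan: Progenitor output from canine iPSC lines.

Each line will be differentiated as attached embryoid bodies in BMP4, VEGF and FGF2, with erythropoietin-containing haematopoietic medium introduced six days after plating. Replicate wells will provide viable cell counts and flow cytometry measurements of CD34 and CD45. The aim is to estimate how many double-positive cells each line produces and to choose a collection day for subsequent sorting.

The usual first choice would be to sample near day 12, once floating cells are abundant. We will instead sample daily on days 5–9, because double-positive cells arise around the medium switch and can vanish by day 9, while later cultures fill with erythroid cells. Yield will equal viable cells per well multiplied by the double-positive fraction, calculated separately for floating and adherent cells and then summed. Each line will be sorted on its highest-yielding day, provisionally day 7. Evidence for this window is narrow, so we will confirm it in every line.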